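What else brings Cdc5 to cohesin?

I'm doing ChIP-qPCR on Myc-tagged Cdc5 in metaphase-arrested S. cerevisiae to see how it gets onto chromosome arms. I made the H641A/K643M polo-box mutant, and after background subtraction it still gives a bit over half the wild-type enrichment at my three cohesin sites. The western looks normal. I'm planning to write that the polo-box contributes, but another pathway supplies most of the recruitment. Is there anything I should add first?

Repeat the ChIP with a mutation in the peptide-binding cleft, including its conserved tryptophan. If you can build just one allele, make it W517F/V518A/L530A. Adding W517F to your current construct also nearly eliminates recruitment.

Your substitutions remove only the "pincer" that contacts the phosphate. That is enough to wreck phosphopeptide binding in a tube, yet in cells it leaves about 50–70% of the signal at cohesin. Your result is therefore what you would expect even with recruitment almost wholly dependent on docking. Perhaps the intact cleft and multiple docking sites on the partner keep the kinase attached, though that explanation is untested.

Here is how to run it:

1. Express the tagged mutant from the CDC5 promoter alongside a repressible wild-type copy, since cells cannot grow on W517F/V518A/L530A alone.
2. Block cells in G1, switch off the wild-type copy for about 30 minutes, and release into a G2/M block with it still off.
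3. Stay with several arm sites. Centromeres have little Cdc5 for the amount of cohesin there.
4. Convert each site's ChIP/input values to a retained fraction, (mutant − untagged)/(wild type − untagged).
5. Redo the western to check that levels match. Even then, hydrophobic substitutions might upset folding, so signal loss alone won't prove that phosphorylation matters.
6. Mutate candidate priming serines and threonines in Scc1 to alanine in groups, and confirm that each variant still loads onto chromosomes. Go beyond the Cdk consensus sites, which are dispensable for this recruitment. The group that removes Cdc5 is serines 183, 194, 195, 219 and 220.

The percentages rest on limited evidence for this one kinase and partner, so run your pincer strain in parallel. Consider a second pathway only where substantial signal survives the cleft mutation, as it does near telomeres.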